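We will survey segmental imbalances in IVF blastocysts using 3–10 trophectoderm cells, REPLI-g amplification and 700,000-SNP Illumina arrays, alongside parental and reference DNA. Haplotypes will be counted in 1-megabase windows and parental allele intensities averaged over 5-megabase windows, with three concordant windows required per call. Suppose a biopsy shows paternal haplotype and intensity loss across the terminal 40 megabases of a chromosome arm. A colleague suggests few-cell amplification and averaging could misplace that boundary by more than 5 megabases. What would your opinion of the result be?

I'll begin with how much information lies near the boundary. Spreading 700,000 SNPs over about 3,000 megabases gives roughly 230 per megabase, of which perhaps 30 to 50 inform on the paternal haplotype. A 40-megabase loss covers forty haplotype windows and eight intensity windows, comfortably above the three required.

Could amplification move the edge? Three to ten cells supply only that many paternal templates, so I might expect allele dropout of roughly 5 to 20 percent. But REPLI-g dropout is mostly correlated over tens of kilobases, perhaps up to a hundred. Extending the apparent loss by 5 megabases would require around 200 informative markers, across dozens of independently amplified stretches, to lose specifically their paternal allele. That is very unlikely. Broader GC-related bias affects both parental copies, so it would not mimic this pattern.

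Averaging does blur the edge. A sliding 5-megabase window turns a step into a ramp extending about 2.5 megabases to either side, while fixed windows leave one intermediate bin. The three-window rule sets the minimum size of a call, but need not move its start, which is the first window of the run. The finer haplotype windows should locate the transition to roughly 1 to 2 megabases.

The remaining way to run short of information is a marker gap at the breakpoint, such as pericentromeric repeats or a long stretch where the parental genotypes are uninformative. It would have to span more than about 5 megabases, which is uncommon and would be obvious in the marker counts.

I would accept the result as a terminal paternal loss of about 40 megabases in the sampled cells, with the boundary probably good to a couple of megabases and best taken from the haplotype transition. An error above 5 megabases from amplification or averaging is unlikely, although the biopsy alone cannot show that the whole embryo carries the loss.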